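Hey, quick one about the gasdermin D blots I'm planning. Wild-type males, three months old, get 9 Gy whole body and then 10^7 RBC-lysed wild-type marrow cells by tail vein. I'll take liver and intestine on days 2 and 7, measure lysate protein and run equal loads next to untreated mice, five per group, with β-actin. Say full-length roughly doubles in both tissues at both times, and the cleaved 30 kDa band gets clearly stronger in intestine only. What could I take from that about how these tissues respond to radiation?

My first thought is that the treated mice differ from the controls by a marrow injection as well as radiation, and marrow cells contain gasdermin D. Could they supply the extra signal? Roughly, 10^7 cells hold under a milligram of protein, against about 200 mg in a liver. Even if a tenth lodged there, they would need thousands of times the liver's gasdermin D per milligram to double it. That is implausible, as both liver and intestine already express it well. Donor cells expand by day 7, but mainly in marrow and spleen, and that cannot explain day 2. Assuming a matched strain, I wouldn't expect a graft reaction either.

I also ask whether equal protein means comparable tissue. Irradiated intestine loses crypt cells and lymphocytes and then regenerates, which equal loading and β-actin cannot correct for. That could alter the size of the change. But a doubling from composition alone would need a large enrichment of high-expressing cells during both injury and repair, and the liver changes little in composition at this dose.

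So I would take the result largely at face value: in irradiated, marrow-rescued mice, both tissues raise gasdermin D abundance by day 2 and sustain it at day 7, while increased activating cleavage is detectable only in intestine. That fits pyroptotic signalling in the more radiosensitive gut, and increased expression without evident activation in liver. The blots wouldn't identify the cells involved, prove that they die, or exclude cleavage in a small liver population.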